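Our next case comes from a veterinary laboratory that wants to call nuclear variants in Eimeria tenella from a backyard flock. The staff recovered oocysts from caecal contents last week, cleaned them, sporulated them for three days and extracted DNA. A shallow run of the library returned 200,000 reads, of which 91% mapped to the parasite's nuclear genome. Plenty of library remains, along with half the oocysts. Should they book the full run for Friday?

Ordinarily, people sequence as soon as sporulation ends, and that can yield almost no parasite reads, probably because host and bacterial DNA survives cleaning. In such preparations, about five weeks in dichromate at room temperature can raise nuclear coverage tens of times. But look at the shallow run. Nine reads in ten already belong to the parasite's nucleus, so there is hardly any foreign DNA for storage to remove. Book Friday's run with the existing library, and use that mapped fraction to work out how many reads to order.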